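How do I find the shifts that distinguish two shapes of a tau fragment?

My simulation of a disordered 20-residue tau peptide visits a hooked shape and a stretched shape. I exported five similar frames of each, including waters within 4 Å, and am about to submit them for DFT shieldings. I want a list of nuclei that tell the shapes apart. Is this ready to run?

Best answer: You could wrongly conclude that almost nothing distinguishes them. Each frame freezes different waters, and across only five frames the resulting scatter buries most conformational differences. Delete the waters and use continuum solvent alone. Amide protons will come out low, but shared offsets cancel between shapes.

Test all nuclei regardless of atom type, keeping those whose means differ by over 3.29 pooled standard deviations. Start with empirical predictors like SPARTA+, which often discriminate at least as well. Reports on solvent treatment conflict, so check a few residues both ways.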